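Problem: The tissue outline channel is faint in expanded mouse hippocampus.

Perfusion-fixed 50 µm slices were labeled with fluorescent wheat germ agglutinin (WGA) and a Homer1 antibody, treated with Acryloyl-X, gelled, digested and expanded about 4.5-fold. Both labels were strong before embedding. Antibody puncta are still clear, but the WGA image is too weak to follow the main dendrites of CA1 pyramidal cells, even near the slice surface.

Likely cause: Beyond the roughly 90-fold dilution from swelling, much of the WGA probably never became linked to the gel. Acryloyl-X relies on amines, and this lectin is low in lysine. Good antibody signal and strong initial staining do not rule this out.

Remedy: Restart with new slices, because the pattern must be captured before polymerization. Optimize from these conditions.

1. Following mild permeabilization, label with 5–20 µg/mL biotinylated WGA overnight or longer. Rinse thoroughly.
2. Add 10–20 µg/mL acrylamide-modified streptavidin overnight, without free biotin, and rinse. Its acrylamide groups secure it in the gel whether or not the WGA stays.
3. Proceed through Acryloyl-X, gelation and digestion.
4. Rinse away the protease, develop overnight with about 1 µM biotin-coupled fluorophore, rinse and expand.

Check: This fix has not performed consistently in all labs. Judge it beside a directly labeled slice and one without WGA. Major dendrites should be traceable, though the thinnest axons are unlikely to be. Lengthen incubations if only the interior is weak, and test a briefer digestion if weakness persists throughout.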